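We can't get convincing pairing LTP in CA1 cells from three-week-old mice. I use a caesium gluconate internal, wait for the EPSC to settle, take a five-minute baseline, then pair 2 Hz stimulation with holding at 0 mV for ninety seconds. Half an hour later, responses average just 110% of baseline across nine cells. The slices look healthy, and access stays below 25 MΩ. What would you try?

My best bet is that LTP is washing out before you pair. Whole-cell dialysis can greatly reduce it within ten to fifteen minutes of break-in, and settling time plus a five-minute baseline could easily use that up. Check whether the earliest-paired of your nine cells potentiated most.

I would work through these in order:

1. Pair within about five minutes of break-in. Position the stimulator and let the slice settle beforehand, then take just a two- to three-minute baseline at 0.1 to 0.2 Hz. Use freshly thawed internal with 4 mM MgATP, 0.3 mM GTP and 10 mM phosphocreatine, kept on ice. Add an unpaired second pathway, because early run-up can masquerade as LTP. If a growing EPSC is what keeps you waiting, include 0.1 mM spermine in the internal, since polyamine washout can unblock calcium-permeable AMPA receptors. This may not hold in every preparation, so check that it flattens your baseline.
2. Check the calcium buffer. Use about 0.1 to 0.5 mM EGTA, since 10 mM EGTA or millimolar BAPTA can block induction.
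3. Make sure the synapses depolarise. An uncorrected gluconate junction potential leaves the cell roughly 15 mV more negative than the command. Correct for it, depolarise about ten seconds before pairing, and start with EPSCs of 50 to 150 pA. Your 180 pairings should be plenty.
4. Block inhibition if you aren't already, because IPSCs can contaminate the response and worsen dendritic voltage control. Use 50 to 100 µM picrotoxin and cut between CA3 and CA1 to limit bursting.

Use a fresh slice after each attempt, and reject cells whose access changes by more than about 20%, even if it stays below 25 MΩ.

If three or four early-paired cells still fail, try field LTP with theta bursts or 100 Hz for one second. Failure there points to the slices or ACSF, so check calcium and magnesium (typically 2.5 and 1.3 mM) and possible APV carryover in the tubing. Good field LTP points back to your whole-cell conditions. In that case, remake the internal, then fall back on amphotericin perforated patch, which is also the better choice if you need a long baseline.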